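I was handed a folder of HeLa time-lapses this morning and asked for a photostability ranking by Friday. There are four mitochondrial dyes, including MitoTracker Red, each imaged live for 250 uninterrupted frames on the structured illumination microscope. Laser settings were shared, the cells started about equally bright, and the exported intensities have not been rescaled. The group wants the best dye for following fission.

These movies come from shining light on living mitochondria, which both bleaches the dye and injures the organelle. Injured mitochondria can let dye go, and it may settle in the endoplasmic reticulum and carry on emitting. If I simply average each cell, I will reward a leaky dye. Its trace might even climb at first.

So I need to follow the mitochondria themselves. I'll blur a copy slightly and let Otsu choose a new threshold at every time point, then measure the untouched pixels. With M as the masked mean and B as empty background, retention is (M − B) divided by its starting value. I'll overlay the whole-cell equivalent and rank on when mitochondrial retention hits 80% and what remains at the end.

Could reticulum creep into my masks? I'll look through each movie and truncate wherever they fail. The recipe is only a practical suggestion, so I'll also nudge the thresholds and see whether the order changes.

I want two more columns. One is background-corrected cytoplasmic intensity, clear of the mask edges, over (M − B), for escaped dye. The other is frames to 125% of initial mitochondrial width, for swelling.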